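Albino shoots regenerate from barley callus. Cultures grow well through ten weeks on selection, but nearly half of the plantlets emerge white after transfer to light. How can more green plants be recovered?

Your best bet is to shorten the callus phase, since plastid defects accumulate with time in culture. Aim for six to eight weeks on selection, moving embryogenic pieces on as soon as they are ready. Existing albinos will not recover.

For the next run, I would also make these changes:

- Raise copper sulfate to 5 µM in the induction and transition media, as standard MS contains too little for good barley regeneration.
- Give two weeks on transition medium with 2.5 mg/l 2,4-D and 0.1 mg/l BAP in dim light. A sheet of paper over the plates provides enough shade.
- Use 30 g/l maltose, keep cultures near 24 °C, and transfer only compact, nodular callus every two weeks.
- Take embryos of 1.5 to 2 mm from unstressed donors grown at about 15 °C by day and 12 °C at night.

Genotype is the other major factor. If you use another cultivar, include Golden Promise and regenerate some of each at six and ten weeks. Improvement at six weeks implicates culture age, while albinism in only your cultivar at both dates points to genotype. In that case, try 0.1 mg/l BAP during callus maintenance, or transform Golden Promise and backcross.

Before discarding current lines, regenerate several pieces from each, because one event can give both white and green shoots.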